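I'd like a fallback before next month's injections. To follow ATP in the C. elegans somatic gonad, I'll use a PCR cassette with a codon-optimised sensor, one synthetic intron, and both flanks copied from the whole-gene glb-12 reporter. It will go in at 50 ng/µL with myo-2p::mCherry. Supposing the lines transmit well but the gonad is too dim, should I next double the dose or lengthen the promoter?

Both options overlook the part of the working reporter that you aren't copying, namely the gene itself. When a cell type depends on a signal located there, extra copies of the remaining DNA are unlikely to help, and your promoter is already as long as the reporter's.

With glb-12, what's missing is the native introns. The flanks need them for somatic gonad expression, presumably for enhancer activity, and a synthetic intron doesn't meet that need. Either fallback could cost you weeks.

I'd supply them in the very first injection. Leave the cassette at 50 ng/µL, and add 2–6 ng/µL each of three short, purified genomic amplicons: intron 1, introns 2 with 3, and intron 4. Then check the somatic gonad in ten or more worms from several lines, alongside the reporter and lines without the amplicons.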